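A hasty reader would call a batch of plants virus-free because sequencing finds almost no viral small RNAs. Yet most may be infected. Those fragments come from the plant's silencing defence, which is possibly weak in persistent infections. A test that relies on an additional response overlooks cases that lack it.

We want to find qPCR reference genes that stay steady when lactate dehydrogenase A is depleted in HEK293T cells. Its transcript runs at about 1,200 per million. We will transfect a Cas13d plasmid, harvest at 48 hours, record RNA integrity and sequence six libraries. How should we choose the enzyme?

Judging an enzyme by RNA integrity would also be indirect, leaving unseen any damage that spares the measured molecules.

| Part | Plants | Knockdown |
|---|---|---|
| Activity | Infection | Cutting bystander RNAs |
| Extra requirement | Strong silencing | Visible rRNA breakdown |
| False verdict | Uninfected | Specific |

Good reference genes could therefore be rejected for shifts that the enzyme caused.

High-fidelity variants are not interchangeable. Abundant targets activate more enzyme, and DjCas13d can then shift hundreds of genes while rRNA looks intact. Choose hfCas13d for this target, since it usually gives similar knockdown with far fewer changes. Results differ between labs, so first co-express an untargeted fluorescent reporter. At 24 to 48 hours, divide its signal with the targeting guide by that with a non-targeting guide, and treat a ratio reproducibly below one as a warning.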